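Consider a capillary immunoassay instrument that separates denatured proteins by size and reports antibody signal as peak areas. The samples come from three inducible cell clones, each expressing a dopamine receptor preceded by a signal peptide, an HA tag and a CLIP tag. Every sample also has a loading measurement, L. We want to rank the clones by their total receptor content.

Each receptor form contributes signal only insofar as the antibody recognizes it. Thus signal = aM + bI, where M and I are mature and immature amounts, and a and b are detection efficiencies. For anti-HA, a can approach zero despite denaturation, so the N-glycosylated majority drops out. Anti-SNAP/CLIP recognizes both forms, so use it instead. Identify the mature peak as the one replaced by a smaller species when tunicamycin is present throughout induction. Assuming similar efficiencies, background-subtracted areas give total = (mature + immature) / L. The supporting evidence covers only one construct on conventional blots, so compare both antibodies in your capillaries.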